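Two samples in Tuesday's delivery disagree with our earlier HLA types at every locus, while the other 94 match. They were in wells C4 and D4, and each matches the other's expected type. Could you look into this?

This is almost certainly a swap between C4 and D4. They're neighboring wells, each has the other's type at every locus, and the other 94 matches rule out a rotated or shifted plate. I can't see your records, so the part left to establish is where it happened.

1. The likeliest point is manual plating, with two tubes placed or pipetted in the wrong order, either in your lab or at the provider. Compare the submitted plate map with the bench record and any tube scans.

2. The sample sheet may have the two IDs or index assignments transposed. Ask the provider to compare it with your manifest and their library records. If that's the error, correcting the sheet and regenerating the files fixes it.

3. The earlier types could be the swapped ones, especially if these two were also handled side by side then. Don't overwrite either set until you know.

The quickest independent check is to compare the new reads with any existing array or sequence genotypes for these people. A few dozen common SNPs will do, and recorded sex or a relative's HLA type may settle it too. Check that each sample has no more than two alleles per locus, with normal balance, to exclude mixing.

If the records don't explain it, retype one or two loci that distinguish the pair, such as HLA-B and DRB1, from both the stock tubes and the leftover plate DNA. Correct stocks with reversed wells point to your plating, while correct stocks and wells point to the provider. If the stocks match Tuesday's results, go back to the original specimens or fresh samples.

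Hold those two results meanwhile and carry on with the other 94. Once the swap is confirmed, you can relabel for research use without resequencing, keeping a record of the change, though clinical use calls for fresh typing. Check any other assays run from that plate, since they may carry the same swap.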